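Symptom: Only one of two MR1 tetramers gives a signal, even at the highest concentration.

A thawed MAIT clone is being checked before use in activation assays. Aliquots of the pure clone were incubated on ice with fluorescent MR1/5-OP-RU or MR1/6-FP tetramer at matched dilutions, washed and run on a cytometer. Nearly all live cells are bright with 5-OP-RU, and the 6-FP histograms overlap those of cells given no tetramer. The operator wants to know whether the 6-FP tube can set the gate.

Diagnosis: The signal is fluorescence bound to pure T cells kept on ice, so it reports binding. The pattern is the expected one, and the 6-FP tube can set the gate.

MR1/6-FP needs extra caution when soluble reagent is cultured with dendritic cells and T cell activation is measured. In that format, high doses can stimulate despite a negative plate-bound result. The effect is unexplained, rests on one clone, and should not be extended to staining. These tubes contain no dendritic cells to take up the reagent, and no activation is being read.

Action: Complete the standard analysis.

1. Check compensation with single-color controls, then gate on live, single cells.
2. Confirm that the two tetramers carry the same fluorophore and were acquired with the same instrument settings.
3. At each dilution, calculate stain index = (median of 5-OP-RU tube − median of 6-FP tube)/(2 × standard deviation of 6-FP tube). Use a robust standard deviation if the software offers one.
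4. Choose the lowest concentration that gives nearly maximal separation.
5. Place the positive gate just above the 6-FP distribution at that concentration, and apply it unchanged to the 5-OP-RU tube.
6. Report the percentage positive and the median fluorescence, and show both histograms.

Interpretation: The clone binds MR1 in a ligand-dependent manner. Dendritic cell titrations, blocking antibodies and knockout presenting cells are unnecessary for that conclusion, and the staining does not need repeating. If later activation assays involve feeding soluble tetramer to dendritic cells, validate 6-FP in those cultures at each dose used.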